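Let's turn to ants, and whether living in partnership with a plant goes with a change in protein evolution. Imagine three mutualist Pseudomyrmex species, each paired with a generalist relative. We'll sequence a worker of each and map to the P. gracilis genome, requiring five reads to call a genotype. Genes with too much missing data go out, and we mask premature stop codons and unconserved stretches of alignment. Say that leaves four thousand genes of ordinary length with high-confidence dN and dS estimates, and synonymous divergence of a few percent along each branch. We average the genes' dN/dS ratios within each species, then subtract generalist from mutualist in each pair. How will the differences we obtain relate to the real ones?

We are averaging ratios, and a ratio can become enormous when its denominator is close to zero, so we should ask whether a few genes could drag one species' mean away from its partner's. That depends on how many synonymous changes each gene carries. An ordinary gene of about 1,500 bases has roughly 400 synonymous sites, and at a few percent divergence we expect something like a dozen changes along a branch. Denominators near zero will therefore be rare, and a gene with almost no synonymous changes would not have given us a high-confidence estimate. The other usual sources of wild ratios are bad alignment and broken gene models, which our filtering and masking have largely dealt with.

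Now we can size up whatever slips through. Suppose a typical ratio is 0.15, and one gene comes out at 3 in just one species. Spread over four thousand genes, it raises that species' mean by about 0.0007. To manufacture a difference of 0.02, we would need nearly thirty such genes, all on one side of a pair and with none to offset them on the other. Well-estimated genes give us little reason to expect that.

Each gene's ratio is still noisy, but averaging shrinks the noise about sixtyfold. If the spread among genes is roughly 0.2, the standard error of a species' mean is about 0.003. Dividing by a noisy dS also lifts the mean slightly, but relatives with similar branch lengths share that lift, and most of it disappears when we subtract.

The three differences we obtain should therefore track the real differences in mean dN/dS for these genes, in both direction and approximate size, to within roughly a few thousandths.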